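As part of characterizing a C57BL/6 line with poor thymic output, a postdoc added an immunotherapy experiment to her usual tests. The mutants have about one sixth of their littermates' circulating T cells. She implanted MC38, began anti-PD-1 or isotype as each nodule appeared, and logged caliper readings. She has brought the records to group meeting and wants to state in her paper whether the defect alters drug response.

Her experiment addresses only very early tumors. These can respond despite severe lymphopenia, so similar curves would not show that the defect is harmless.

We recommend a size pilot in mutants and littermates, with isotype controls and a 100–200 mm³ group. Some laboratories see good activity at that size and others see none, so antibody alone may be enough in her hands. If advanced tumors defeat it even in littermates, chemoradiotherapy can bring out a benefit that lymphopenic hosts miss, probably because they cannot expand enough T cells against the released antigen.

In that case, she should proceed as follows.

1. Reconfirm blood counts. For a reference group with acquired lymphopenia, give wild-type mice 200 µg anti-Thy1.2 intraperitoneally, remove the thymus after one week, and rest them for six weeks alongside shams.
2. Seed the thigh subcutaneously with 100,000 MC38 cells.
3. Define day 0 as reaching 100–150 mm³ by length × width²/2, and randomly assign anti-PD-1 or isotype within each host.
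4. Irradiate every tumor that day with 12 Gy, shielding the body, and inject cisplatin once, 4 mg/kg intraperitoneally.
5. Deliver the assigned antibody by the same route at 10 mg/kg on days 2, 5 and 8.
6. Take three measurements a week until the approved humane endpoint. Fit log volume with a mixed model and test host × treatment × time.

The supporting evidence is sparse and may not extend to mutants. A small run should first confirm that control tumors are only delayed by chemoradiotherapy and that antibody clearly adds to this. Otherwise the comparison cannot be interpreted. Equal benefit across hosts warrants a tougher challenge before dismissing the defect.

Additional mice taken on days 6, 9 and 12 can address mechanism. She should count tumor CD8 cells with and without PD-1, as bystanders can fill out the total, and measure absolute CD44-positive, PD-1-positive CD8 numbers in draining nodes. The paper should include every setting, her original one too, and tie each conclusion to its regimen.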